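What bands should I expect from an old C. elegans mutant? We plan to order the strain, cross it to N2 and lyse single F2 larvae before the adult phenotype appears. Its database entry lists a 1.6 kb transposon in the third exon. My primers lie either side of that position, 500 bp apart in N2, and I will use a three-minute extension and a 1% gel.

If the entry describes your worms, expect 500 bp from wild type and about 2.1 kb from mutants, with the long band possibly faint in heterozygotes. That prediction rests entirely on a written record, though.

A strain can keep the expected phenotype without having the listed change at the listed position. Primers aimed there may then return a normal product from every animal, with nothing to signal a fault.

For you, that would mean calling all the F2 wild type, wrongly in about three quarters of cases, and perhaps discarding a successful cross. This is only a suspicion for your strain, and you can settle it by running visibly mutant homozygous adults beside N2.

My reason for asking is the fly allele ebony e^1. It is annotated as an exon 2 transposon insertion, yet some stocks give a wild-type-sized product across that site. Nobody knows why, and laboratories' results are mixed, so each stock needs testing. The dependable alternative there is e^11, whose roughly 500 bp deletion shows by ordinary PCR and leaves no detectable protein.

Do likewise before crossing. If your homozygotes give 500 bp, drop the assay, since adding a transposon primer won't remove that band. Choose an allele with a confirmed lesion, and make sure that known heterozygotes show both products.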